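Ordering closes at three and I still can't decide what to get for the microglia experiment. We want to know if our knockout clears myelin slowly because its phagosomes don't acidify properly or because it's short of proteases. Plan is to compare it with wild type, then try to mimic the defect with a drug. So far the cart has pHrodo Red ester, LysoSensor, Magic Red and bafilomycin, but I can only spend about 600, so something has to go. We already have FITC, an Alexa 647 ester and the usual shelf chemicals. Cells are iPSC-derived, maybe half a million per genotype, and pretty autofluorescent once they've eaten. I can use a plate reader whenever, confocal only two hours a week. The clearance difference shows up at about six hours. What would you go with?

Keep pHrodo Red and the smallest vial of bafilomycin, and add E-64d if it fits. Drop LysoSensor, which isn't specific to phagosomes, and Magic Red, whose signal could fall with either defect. FITC would be free, but it dims in acid and will struggle against your autofluorescence.

Label myelin with both pHrodo and your Alexa 647, so the ratio reports pH independently of the amount eaten. Plate about 10,000 cells per well in a 384-well imaging plate, feed for an hour and wash. Stagger feeding so that the one, three and six hour points share one confocal session. Include unlabelled myelin for background, and calibrate each genotype in pH 4 to 7.5 buffers, using nigericin if you can borrow some or fixed, permeabilised cells otherwise. Use the plate reader only for dose finding.

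Treat wild type with 100 nM bafilomycin or 10 to 20 µM E-64d after feeding, and confirm that bafilomycin actually raises pH. If money is short, 20 mM ammonium chloride can replace it.

Either drug may slow clearance, so let the pH measurement decide. Less acidic knockout phagosomes point to acidification, while normal pH points to protease supply or delivery. Freeze any spare cells for a cathepsin blot or an activity assay at fixed pH.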